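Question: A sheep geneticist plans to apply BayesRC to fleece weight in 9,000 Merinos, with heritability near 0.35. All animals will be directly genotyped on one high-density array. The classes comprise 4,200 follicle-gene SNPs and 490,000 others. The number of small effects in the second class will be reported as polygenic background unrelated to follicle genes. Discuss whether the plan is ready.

Model answer: Imputation error, a common worry, is answered by direct genotyping. The weaker point is that a vast category competes with a tiny, correlated one for effects too small to pinpoint. Such effects tend to be shared among whichever predictors can imitate them. Outside SNPs linked to follicle genes could thus receive those genes' signal, which would be mislabelled as unrelated background.

On cattle genotypes, BayesRC can leak from a few hundred to about 3,000 effects out of an annotation containing all 4,000 causal variants. In Merinos this is a suspicion, and the amount is unknown. Thousands of outside effects might be leaked, real or both.

The plan therefore needs a check on the flock's own genotypes. The geneticist should simulate phenotypes with matching heritability, sample size and classes, placing all causal variants in follicle genes and then moving growing proportions out. Each scenario needs replicate fits. If the follicle-only scenario reproduces the real counts, they cannot be reported as evidence of unrelated background.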